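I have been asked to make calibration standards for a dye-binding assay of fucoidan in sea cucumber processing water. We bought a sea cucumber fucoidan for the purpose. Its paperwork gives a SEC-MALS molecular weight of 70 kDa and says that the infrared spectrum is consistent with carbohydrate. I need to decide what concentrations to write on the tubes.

A believable molecular weight and carbohydrate bands can come from a powder containing no detectable fucoidan. My whole calibration could therefore describe the wrong substance. Before labeling anything, I will send untreated powder from this lot for sugar analysis after acid hydrolysis and for combustion sulfur, and inspect its spectrum for sulfate at 1210–1260 cm⁻¹. I need substantial fucose per gram, with the sulfur and spectrum both supporting sulfation. Without fucose or sulfate, I must buy another standard. Meanwhile, my record will read "sold as fucoidan, identity unverified."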